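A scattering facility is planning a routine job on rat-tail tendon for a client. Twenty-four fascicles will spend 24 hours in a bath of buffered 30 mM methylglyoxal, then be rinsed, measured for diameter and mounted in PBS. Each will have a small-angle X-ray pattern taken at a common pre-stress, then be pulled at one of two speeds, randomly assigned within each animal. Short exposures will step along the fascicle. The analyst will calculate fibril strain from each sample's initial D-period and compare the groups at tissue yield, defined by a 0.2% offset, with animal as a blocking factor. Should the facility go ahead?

An effect of pulling speed on fibril strain will be visible provided the treated fascicles still diffract, reach a definable yield point and are measured without being altered by the beam. Methylglyoxal can change the relative intensities of the collagen reflections, but it should preserve the axial repeat, and the D-period comes from peak positions. Any shift in resting spacing is absorbed by using each sample's own starting value, while the common pre-stress removes differences in slack.

Cross-linking does carry a risk of more abrupt failure, which would matter if the endpoint lay far into the plastic region. A 0.2% offset requires only a slight departure from linearity, however, so most fascicles will probably reach it before breaking. Yield may occur at different tissue strains at the two speeds, but that is part of the comparison being requested. It need not coincide with an exposure either, since fibril strain should rise smoothly enough up to that point to be estimated from neighbouring short frames.

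Radiation damage is limited by stepping to fresh tissue. Stepping introduces some variation in local D-period, but this should be small beside fibril strains of a percent or more and is unlikely to favour either speed. Mounting in PBS prevents the drying that would shift the spacing. Randomizing within animals and blocking on animal deal with differences in age and native cross-linking, and errors in diameter have little influence on a yield point defined by a strain offset.

The absence of untreated fascicles would matter if the aim were to measure what methylglyoxal does. Here the groups differ in speed and share the treatment, so the design supports a conclusion about loading rate in cross-linked tendon, and an untreated group would spend beam time on a different question.

The facility should go ahead as planned.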